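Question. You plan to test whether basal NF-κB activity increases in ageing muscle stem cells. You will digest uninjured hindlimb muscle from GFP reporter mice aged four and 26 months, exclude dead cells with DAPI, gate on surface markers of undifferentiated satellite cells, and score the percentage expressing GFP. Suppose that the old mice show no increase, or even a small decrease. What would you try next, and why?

Model answer. The design counts the occupants of a state that cells can leave. Such a count depends on length of stay as well as frequency of entry, so a busy but brief state looks rare. The bacterial protein ParB, for example, must close like a clamp to load onto DNA, yet hardly any is caught closed in cells, probably because it soon reopens.

Here the fleeting state would be that of a cell both green and undifferentiated. If old cells differentiate sooner once activated, I could reject a correct hypothesis.

In muscle this is only a suspicion. In mouse blood stem cells, however, the reporter-positive percentage can drop with age despite rising signaling, possibly because weak activity escapes detection and strongly activated cells leave the gate.

I would therefore measure phospho-p65 and endogenous targets such as Il6 in freshly isolated satellite cells, and rest my conclusion on those. Before interpreting GFP, I would stimulate cells of both ages with TNF to test inducibility, and compare self-renewal in sorted positive and negative cells. Normal induction with especially poor renewal in old positive cells would favour selective exit, which I would then test by fate tracing.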